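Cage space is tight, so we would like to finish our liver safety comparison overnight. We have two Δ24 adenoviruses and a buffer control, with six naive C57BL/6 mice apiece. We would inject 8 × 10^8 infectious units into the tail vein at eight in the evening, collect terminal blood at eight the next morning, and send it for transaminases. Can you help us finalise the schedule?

Reserve the cages for three days. Make the morning collection a small survival bleed, then sample all three groups again between 48 and 72 hours.

An overnight experiment sees only the first phase of injury, which goes with Kupffer cells dying after capsid uptake. The second phase is linked to the liver expressing viral genes, and it can be severe even if the first looked mild. Some Δ24 vectors skip it in BALB/c mice, but you cannot assume that for yours. C57BL/6 Kupffer cells also take up less virus, so quiet morning values offer little reassurance.

Order ALT, AST and LDH on both sets, and compare each vector with buffer at each time using one-way ANOVA and Dunnett's test. Note the particle doses, observe the animals closely for the first half hour, weigh them daily, and fix euthanasia criteria before dosing.

Reports of late injury conflict, so map your own course first at 6, 12, 24, 48 and 72 hours. Even two clean bleeds won't establish patient safety, because human adenoviruses replicate poorly in mice.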